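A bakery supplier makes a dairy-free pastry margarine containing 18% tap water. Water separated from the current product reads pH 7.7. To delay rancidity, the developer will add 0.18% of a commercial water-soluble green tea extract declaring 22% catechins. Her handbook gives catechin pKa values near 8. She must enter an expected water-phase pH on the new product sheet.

Question 1. Why might the handbook mislead her?

Answer. It describes only the catechins. The remaining 78% may include stabilising acid, so a catechin-based prediction can be two or more units too high.

Question 2. What should she provisionally expect?

Answer. Dividing 1.8 g/kg by 0.18 gives about 10 g of whole extract per litre, which could bring the pH into the low fours.

Question 3. How should she settle the entry?

Answer. That estimate has limited support across brands, so she should dissolve 1.0 g of her lot in 100 mL of factory water and measure the pH.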